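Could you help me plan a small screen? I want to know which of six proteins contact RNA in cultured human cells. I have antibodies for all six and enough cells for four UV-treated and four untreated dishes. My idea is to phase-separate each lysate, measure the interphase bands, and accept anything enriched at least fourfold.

Base your calls on an RNase-dependent gel shift. Protein with no detectable RNA can also accumulate in the interphase after UV, so your cutoff could admit nonbinders.

Clean each interphase with two slowly mixed lithium chloride precipitations, depleting DNA between them. Divide it equally, add RNase to one half, and hold both at 37 °C for two hours. Blot with input and unirradiated samples. Digestion should strengthen nucleolin but not β-tubulin.

Accept candidates whose normal-mass band clearly gains on digestion, only after UV. Gels can miss binders, so send the rest, still unproven, for independent in-cell testing.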